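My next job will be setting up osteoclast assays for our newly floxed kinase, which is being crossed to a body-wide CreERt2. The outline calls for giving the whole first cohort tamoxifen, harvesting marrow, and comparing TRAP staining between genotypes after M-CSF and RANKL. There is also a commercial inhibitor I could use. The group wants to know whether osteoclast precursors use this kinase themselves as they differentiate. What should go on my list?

First, I must hold back Cre-positive and Cre-negative mice from tamoxifen, so that I can also delete the kinase after isolating their macrophages. Marrow from a knockout animal can exaggerate a gene's role in the differentiating cells, and the outline would never reveal whether ours does.

After six days in 30 ng/mL M-CSF, with replating halfway, I'll split each preparation between 300 nM 4-hydroxytamoxifen and vehicle. Three days of treatment and three of fresh medium bring me to an immunoblot for the kinase. Then I'll add 50 ng/mL RANKL, still with M-CSF, and stain at 10–14 days.

If a paralogue might compensate, I'll need to delete both together. The inhibitor must be tried on deleted cells too, since an effect that persists there cannot be credited to our kinase.

Should only the dosed animals give a phenotype, I'll tell the group there is no detectable role from macrophages onward and suggest an early-acting, lineage-restricted Cre. Should both routes give it against identically treated controls, I'll present that as support for an intrinsic role.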